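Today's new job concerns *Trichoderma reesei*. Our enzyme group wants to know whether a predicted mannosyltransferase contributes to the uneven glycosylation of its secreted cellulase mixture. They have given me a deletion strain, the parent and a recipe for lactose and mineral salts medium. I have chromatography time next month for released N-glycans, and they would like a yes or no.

I must first pilot several media to find one in which the parent makes the candidate glycans. I'll include the salts recipe, the group's actual process broth and Sabouraud, with the deletion alongside throughout.

My reason is Och1 in *Aspergillus fumigatus*. Its products are detectable when the wild type grows in Sabouraud, yet undetectable in minimal medium. Using salts alone could likewise earn me a false no. I don't know that this carries over to *Trichoderma*, and the inducing ingredient is unknown, so I can't simply add a supplement.

Complex ingredients may contribute glycans of their own. Each medium therefore gets a cell-free blank, and all strains get the same lot. I'll analyse the whole secreted mixture, including the region far above Man9.

I'll also request a constitutively complemented strain. A yes requires parent peaks that the deletion and blank lack and this strain regains. If only this strain makes them, I'll report an active enzyme that is probably unused under our conditions. If nothing differs, expression and overlapping enzymes need checking.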